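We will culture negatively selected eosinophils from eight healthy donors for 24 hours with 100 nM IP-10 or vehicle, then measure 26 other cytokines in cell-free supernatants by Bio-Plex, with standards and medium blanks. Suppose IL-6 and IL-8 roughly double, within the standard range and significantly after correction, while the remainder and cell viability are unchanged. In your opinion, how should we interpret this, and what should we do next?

I picture an eosinophil coming through negative selection largely untouched, then settling onto plastic for a day. It meets IP-10 while fresh, can respond through CXCR3, and releases cytokines that accumulate even if it later tires. Without survival factors some cells will die and leak, but both arms share that wait, and unchanged viability with 24 unchanged cytokines argues against leakage.

Could the beads invent the difference? Added IP-10 would have to cross-react with two separate antibody pairs while sparing the rest, which I find unlikely. Ordinary calibration errors affect both arms and would hardly produce a consistent, in-range doubling.

I also wonder about a stray monocyte meeting endotoxin carried in with roughly 0.9 µg/mL of recombinant protein. That could yield IL-6 and IL-8, but I would expect TNF and IL-1β to rise too, assuming they are on the panel. With pure cells and low-endotoxin protein, it is the less likely explanation.

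I would read this as IP-10 selectively increasing IL-6 and IL-8 release from eosinophil cultures at this dose. Next I would confirm both by ELISA across a dose range and test CXCR3 blockade, recording purity and including heat-inactivated IP-10. An early time course with mRNA would then distinguish new synthesis from release of stores.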